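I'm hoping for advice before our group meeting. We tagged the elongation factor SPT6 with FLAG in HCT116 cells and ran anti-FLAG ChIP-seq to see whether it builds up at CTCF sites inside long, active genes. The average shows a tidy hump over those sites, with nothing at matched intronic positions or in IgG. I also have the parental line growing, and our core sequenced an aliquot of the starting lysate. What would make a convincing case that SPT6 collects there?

Your lysate library is the input, so plot it over both sets of positions. It may rise two- to threefold at CTCF sites by itself, which flat controls, flat IgG and mappability correction cannot exclude. For each bin, compute (ChIP/input at CTCF sites)/(ChIP/input at controls), and put the four counts through Fisher's exact test. A value near one means no detectable enrichment. If it is higher, make sure input does not dip. Then repeat the anti-FLAG ChIP in your untagged parental line, because heavily transcribed genes can exceed input spuriously. Real enrichment should vanish there.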